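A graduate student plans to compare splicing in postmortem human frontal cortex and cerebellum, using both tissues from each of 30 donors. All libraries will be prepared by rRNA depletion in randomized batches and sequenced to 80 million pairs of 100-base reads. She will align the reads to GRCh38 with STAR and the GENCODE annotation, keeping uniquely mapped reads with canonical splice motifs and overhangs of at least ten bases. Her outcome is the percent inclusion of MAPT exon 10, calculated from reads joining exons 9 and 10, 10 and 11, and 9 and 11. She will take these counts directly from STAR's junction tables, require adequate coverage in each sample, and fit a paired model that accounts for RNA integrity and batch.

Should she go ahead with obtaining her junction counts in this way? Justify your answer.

Cortex and cerebellum differ in cell composition, MAPT expression and possibly the amount of unfinished nuclear RNA, which rRNA depletion retains. Any of these could matter to a splicing comparison, so we should follow each through to the counts.

Unspliced RNA would inflate coverage over exon 10 whether or not that exon was eventually retained. However, she counts only reads crossing spliced junctions, so wholly unspliced molecules contribute nothing. Partly spliced molecules can contribute one inclusion junction, but I would expect a modest effect. Overall expression cancels in the ratio, and her coverage requirement protects against noisy estimates. Cell composition may truly change inclusion, which is part of a comparison between whole tissues.

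Degradation might also differ between regions. Her junctions lie close together in the transcript, however, and the libraries do not depend on capturing a poly(A) tail. Positional bias should therefore be small, and the model accounts for RNA integrity. Randomization keeps library batch from systematically following tissue.

Next, consider whether the aligner treats the two isoforms unequally. Exon 10 is 93 bases long, so it poses none of the difficulties of a tiny exon. All three junctions are annotated and canonical, and 100-base reads leave plenty of positions that satisfy a ten-base overhang. Inclusion does produce two junctions where skipping produces one, so the usual calculation averages the two inclusion counts and divides by that average plus the skipping count.

Finally, MAPT lies in a region with two major haplotypes. Each donor supplies the same genotype to both tissues, so pairing should remove most haplotype-related mapping bias. Pairing could not rescue reads discarded altogether, though. Some GRCh38 downloads include alternate copies of this region, which can make good MAPT reads map to several places and vanish from the unique counts. The primary assembly, which is the normal choice for STAR, avoids this.

Yes, she should go ahead, using an index built from the primary assembly. I am confident that STAR's junction tables suit this question, because they count the very splicing events she wants to compare.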